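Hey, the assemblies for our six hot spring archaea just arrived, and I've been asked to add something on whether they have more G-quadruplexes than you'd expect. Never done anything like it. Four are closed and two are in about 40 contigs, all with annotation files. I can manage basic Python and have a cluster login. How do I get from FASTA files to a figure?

I'd count predicted quadruplexes in each genome and compare that with shuffled copies of the same genome. A conda environment with Biopython, matplotlib, bedtools and ushuffle, plus the G4Hunter script, covers it.

Run G4Hunter with a 25-base window and a threshold of 1.2, keeping positive and negative scores to cover both strands, and merge overlapping hits. Repeat at 1.5 to check that the conclusion holds.

Next, make 1,000 shuffles per genome, preserving dinucleotide frequencies because composition strongly affects counts. Shuffle within 1-kb blocks, rejoin them in order, then scan identically. G-rich patches produce many motifs by chance, and larger blocks can smooth them away and inflate enrichment, especially in low-GC genomes. The best size for your archaea is uncertain, so repeat with 200-bp blocks and whole contigs, and report whether the answer changes. Very small blocks can also absorb real signal. Try ten shuffles first to estimate runtime before submitting one job per genome. The draft assemblies are fine, provided you keep contigs separate.

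For the figure, plot observed divided by mean count from the 1-kb shuffles, one row per genome labelled with its GC content. Add a line at one and a grey bar for the central 95% of shuffles on the same scale. Depletion is a perfectly plausible result.

Use bedtools and your annotations for a second panel splitting coding from intergenic sequence. Archaeal genomes are mostly coding, so check any signal there by also shuffling synonymous codons within genes, which shows whether protein sequence and codon usage explain it. Call the hits "predicted quadruplex motifs", since folding at hot spring temperatures would need experiments.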